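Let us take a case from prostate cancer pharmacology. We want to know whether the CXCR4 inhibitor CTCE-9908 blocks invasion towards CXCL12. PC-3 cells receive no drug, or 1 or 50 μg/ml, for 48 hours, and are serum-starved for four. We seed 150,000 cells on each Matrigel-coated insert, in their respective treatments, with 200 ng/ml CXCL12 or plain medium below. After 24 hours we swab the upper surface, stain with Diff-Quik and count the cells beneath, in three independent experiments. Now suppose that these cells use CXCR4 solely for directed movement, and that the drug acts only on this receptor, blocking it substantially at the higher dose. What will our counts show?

A counted cell must survive pretreatment, attach, cross the Matrigel and filter, and remain underneath through swabbing and staining.

Death or slower division during three days of exposure could lower that count. Here, however, the drug acts only on CXCR4, which these cells use only for directed movement, so neither has a route to occur. Seeding 150,000 cells after pretreatment also equalises the starting numbers.

Once seeded, cells can stay above, lodge in the gel or cross. Some cross without any attractant, and CXCR4 blockade should spare them. The CXCL12 gradient fades with diffusion, which could narrow the response, but Matrigel slows mixing and cells recruited early still count. Swabbing and staining losses should be similar across groups.

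The counts should therefore show more invasion towards CXCL12 than towards plain medium in untreated cells. At 50 μg/ml, the drug should remove much of that increase, bringing counts towards the plain-medium baseline rather than zero. At 1 μg/ml, little or partial inhibition is likeliest, although the stated assumptions do not fix its size. Counts over plain medium should be about the same at every dose, supporting a specific block of CXCL12-directed invasion.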